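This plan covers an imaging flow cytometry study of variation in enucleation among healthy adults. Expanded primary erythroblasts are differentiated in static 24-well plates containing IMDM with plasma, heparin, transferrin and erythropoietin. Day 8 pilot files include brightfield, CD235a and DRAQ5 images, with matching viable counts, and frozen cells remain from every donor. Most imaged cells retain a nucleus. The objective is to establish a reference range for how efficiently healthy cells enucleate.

The effect of basal medium will be assessed before any range is set. Imaging can classify cells accurately, but it cannot reveal what they would have done in another medium. IMDM has nonphysiological nutrient and salt concentrations, for which 10% plasma does not compensate. Day 8 enucleation may be only about half that attainable in human plasma-like medium (HPLM), and adding donors would merely estimate the depressed value more precisely.

1. Cells from a minimum of three donors will be thawed and allocated to paired IMDM and HPLM wells at one seeding density.
2. All wells will receive human serum at 2%, holo-transferrin at 500 µg/mL and erythropoietin at 3 U/mL, without insulin or heparin.
3. Medium will be renewed on days 3 and 6, retaining serum and transferrin. Erythropoietin will be withdrawn from both arms on day 3.
4. Samples will be acquired on day 8. CD235a-positive cells lacking DRAQ5 signal will be classed as enucleated, with cytospin confirmation. Extruded nuclei, which measure under about 7 µm, will be removed from cell counts.
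5. The primary outcome will be yield, defined as viable cell count × enucleated fraction ÷ cells seeded. This captures the increase in cell number that HPLM can also provide.
6. Differences in yield and enucleated fraction will be calculated within each donor, and the higher-yielding base will be adopted for the full cohort.

Local confirmation is required because the expected advantage rests on one laboratory's work. The final range will state its medium and day, since IMDM can support high enucleation in longer protocols. Pilot data will be reported separately. If the paired cultures cannot be completed, the report will identify IMDM as a probable limitation and make no claim about intrinsic capacity.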